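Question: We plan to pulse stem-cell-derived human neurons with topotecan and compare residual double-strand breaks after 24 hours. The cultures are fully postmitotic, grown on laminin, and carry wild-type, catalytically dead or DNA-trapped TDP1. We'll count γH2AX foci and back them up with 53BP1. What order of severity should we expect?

Best answer: Replication foci are the usual worry, but your neurons don't replicate. I'd look instead at how both readouts rely on one process, since tests with the same weakness go wrong together. In gene-targeted mice, blots and sequencing can both indicate a clean replacement while missing a large duplication, because each sees only local structure.

Both of your markers see only damage signalling, so unmarked breaks would count as repaired. In quiescent cells after camptothecin, dead TDP1 looks mild by foci yet leaves more breaks than the trapped variant, for reasons still unproven. I'd suspect the same reversal in your neurons, though it isn't established there.

Take your order from a physical assay of every line, above all any that looks recovered. Run neutral comets on untreated, washout and 24-hour samples, at a dose giving unsaturated tails, with foci alongside. Score apoptotic-looking comets separately, and rank by the 24-hour tail moment above vehicle in at least three independent experiments.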